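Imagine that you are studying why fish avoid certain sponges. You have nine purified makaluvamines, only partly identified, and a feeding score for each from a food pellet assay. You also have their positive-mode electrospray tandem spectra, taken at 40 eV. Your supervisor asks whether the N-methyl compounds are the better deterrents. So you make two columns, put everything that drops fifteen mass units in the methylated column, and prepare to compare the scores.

That comparison could hide a real effect, because your columns may be wrong. These molecules can throw off a methyl radical, or methane, without ever having had a methyl group. We think the core rearranges.

So sort them again. Does the formula have one more CH₂ than the unmethylated parent? Does the core fragment also climb by 14.0157, from about 188 to 202? Two yeses, or an N-methyl reference match, earn a provisional place in the methylated column. Set doubtful compounds aside. The evidence here is thin, so try known methylated and unmethylated compounds first.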